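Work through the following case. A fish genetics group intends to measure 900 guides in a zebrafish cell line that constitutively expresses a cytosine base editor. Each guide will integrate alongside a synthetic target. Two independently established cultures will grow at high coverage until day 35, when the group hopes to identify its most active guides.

Editing percentages arise from sequencing the descendants of whichever cells multiplied.

**Must waiting raise them?** No. In human leukemia cells constitutively expressing cytosine editors, editing and replicate agreement fall from about three weeks after infection, despite maintained coverage.

**What should the group assume?** Zebrafish cells are untested, so treat decline as a risk. Freeze pellets every three or four days, provisionally targeting days 10–17.

**Which samples should count?** Compare mean editing and replicate correlation on days 14 and 35, keeping day 35 if both hold. Plan for either falling, in which case sequence the intervening pellets and pool each guide's reads across only the stable days.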